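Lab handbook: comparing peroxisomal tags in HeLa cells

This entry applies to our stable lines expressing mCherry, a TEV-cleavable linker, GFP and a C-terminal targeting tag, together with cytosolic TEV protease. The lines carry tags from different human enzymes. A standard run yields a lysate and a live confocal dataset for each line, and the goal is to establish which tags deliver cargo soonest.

1. Score images, because blots can mask tenfold differences. Protease probably travels inside with cargo and continues cutting.
2. Find peroxisomes by GFP, since it retains the tag.
3. Divide background-subtracted mean peroxisomal mCherry by cytosolic mCherry to obtain B, because mCherry's location records whether import preceded cleavage.
4. Measure the peroxisomal volume fraction v in these cells, since brightness only gives concentration.
5. At matched protease levels, rank by Bv/(Bv + 1 − v), as higher values mean faster import.
6. Check whether blots give lower fractions, because protease entry remains unconfirmed.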